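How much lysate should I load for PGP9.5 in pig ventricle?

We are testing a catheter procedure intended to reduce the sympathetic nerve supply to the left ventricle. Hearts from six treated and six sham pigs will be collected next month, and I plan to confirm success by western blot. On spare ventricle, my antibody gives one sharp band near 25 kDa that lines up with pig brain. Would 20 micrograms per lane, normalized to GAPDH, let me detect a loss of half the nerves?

Best answer: No loading amount will make that blot a trustworthy test. PGP9.5 is the enzyme UCHL1, and heart muscle cells produce it as well as neurons. In uninjured mice, something like three quarters of the myocardial pool belongs to muscle. If pigs are similar, removing half the nerves would dim your band by about an eighth at best, so a successful procedure could look like a failure. Myocytes also increase their expression after infarction, which is a concern if your catheter damages muscle. Neither GAPDH nor a brain lane reveals the cellular source.

The mouse evidence is thin, and I would not assume the same fraction in pigs. You would need ventricle with independently verified denervation to establish it. Meanwhile, change your collection protocol.

1. At necropsy, put aside blocks for histology before making lysate. Take the same sites and wall depths from every pig, and orient them alike. For anything already snap-frozen, cryosection and post-fix a test piece to check the fibers.
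2. Label PGP9.5 together with troponin T for muscle and tyrosine hydroxylase for the sympathetic fibers you are targeting.
3. Choose thresholds using the myocyte staining in both treated and sham animals. Accept only fiber-like objects outside muscle cells. Overall image brightness would mix the sources again.
4. Compute density as fiber area over myocardial area. Take one average per pig and divide it by the sham mean.
5. Overlay the masks to verify that positive myocytes were left out, and see whether tyrosine hydroxylase fibers tell the same story. Include myocyte size, because enlarged cells dilute density.

Where you end up with lysate alone, probe for tyrosine hydroxylase and normalize to total protein. Describe it as sympathetic marker abundance, since surviving fibers can alter their expression. Any PGP9.5 blot should be labeled total myocardial UCHL1.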